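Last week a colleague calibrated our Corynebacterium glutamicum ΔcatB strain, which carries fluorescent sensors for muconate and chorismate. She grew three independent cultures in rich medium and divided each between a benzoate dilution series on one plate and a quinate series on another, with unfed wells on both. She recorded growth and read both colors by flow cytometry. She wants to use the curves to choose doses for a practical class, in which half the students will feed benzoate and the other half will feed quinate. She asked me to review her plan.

The usual approach is to read each dose from its own calibration curve, and its flaw is that those curves can fail when precursors share a culture. In this background, quinate cannot become muconate and gives no muconate signal alone, yet it amplifies the response to benzoate through an effect that requires the enzyme QsuB. A mixed feed therefore needs its own controls.

Here, however, every culture receives one precursor at most, both in her calibration and in the class. Cells given benzoate never meet the quinate, so her curves describe the conditions the students will use. She needs no combined feeds or deletion strains, and I recommended that she finish as planned.

1. She should apply the same cell gate to all samples and calculate mean fluorescence per cell for each culture.
2. She should subtract the matching unfed value, using response = F_dose − F_none, and plot the average and spread of the three cultures against concentration.
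3. She should compare growth with that of the unfed wells and exclude inhibitory doses. Benzoate above about 1 mM can reduce both cell density and signal.
4. She should choose low, middle and high doses from the rising part of each curve. The lowest should stand clear of the background scatter, and the highest should sit below the plateau.
5. She should write the medium, starting density, induction time and cytometer settings into the class instructions, and give each student an unfed control.

Carrying two sensors can narrow the dynamic range of each, but she calibrated the very strain that the class will receive, so her curves already account for that. The students should report their readings as sensor responses, since metabolite concentrations would require chemical analysis. Her design answers her question, and she can choose the doses from the data she has.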